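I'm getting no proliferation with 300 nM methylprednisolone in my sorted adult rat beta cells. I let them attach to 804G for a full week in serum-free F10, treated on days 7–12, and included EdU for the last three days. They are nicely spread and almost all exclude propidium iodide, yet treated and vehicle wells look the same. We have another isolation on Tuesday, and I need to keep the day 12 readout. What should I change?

Most people would raise the dose or label for longer, but the likely problem is your attachment week. These cells can stop responding to glucocorticoids by day 6 while still excluding propidium iodide, so your result does not show that the drug is inactive. Seed on Tuesday and add drug or vehicle on Wednesday, or Friday at the very latest. Renew both with the medium every three days through day 12, keeping EdU on days 9–12. You won't exhaust the response, because uninterrupted early treatment keeps bringing cells into division for two weeks.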